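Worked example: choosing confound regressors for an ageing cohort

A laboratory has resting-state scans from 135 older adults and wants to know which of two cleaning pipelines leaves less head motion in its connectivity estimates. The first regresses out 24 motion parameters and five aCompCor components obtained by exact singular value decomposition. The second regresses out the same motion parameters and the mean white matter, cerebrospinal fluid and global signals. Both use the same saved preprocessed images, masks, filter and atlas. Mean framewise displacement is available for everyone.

The standard approach is to process the cohort once per pipeline and compare the remaining association with motion. Its weakness appears when a pipeline contains a random step. ICA-AROMA, for example, removes different components from different starting points, and subsequent DiCER can enlarge the discrepancy enough to reverse a ranking. Such pipelines need about ten repetitions from the ICA onward, reported as a mean and range.

Here, the regressors come from stored motion estimates, simple averages and an exact decomposition. With the images and masks fixed, a rerun would return the same residuals. One run of each pipeline is therefore sufficient, and the comparison proceeds normally.

1. Apply each regression model to all 135 participants, filtering the data and regressors consistently.
2. Extract the regional time series, correlate every pair of regions, and apply the Fisher transformation, z = arctanh(r).
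3. For each connection, correlate z with mean framewise displacement across participants. This quantity is called QC-FC.
4. Summarize each pipeline by its signed mean and its median absolute QC-FC. The second summary matters because positive and negative associations cancel in the first.
5. Calculate the rank correlation between QC-FC and the distance separating the regions, since motion often affects short and long connections differently.
6. Resample participants with replacement, say 2,000 times, using the same sample for both pipelines. Recalculate the difference in each summary, and take the 2.5th and 97.5th percentiles as its interval.
7. Check that useful signal remains, for instance by confirming that regions within established networks are more strongly connected than regions in different networks.

Prefer the pipeline with weaker motion associations, provided that its distance dependence and preserved signal are acceptable. If the interval for the difference includes zero, report that this sample does not clearly separate the two on that measure.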